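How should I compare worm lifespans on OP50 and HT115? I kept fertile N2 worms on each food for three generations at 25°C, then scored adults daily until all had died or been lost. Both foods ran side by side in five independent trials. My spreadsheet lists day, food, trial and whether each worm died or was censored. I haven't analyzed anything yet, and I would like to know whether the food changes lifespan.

The important detail is that you are comparing *E. coli* diets at 25°C, where food mostly changes mortality before about day 10 of adulthood. The curves then converge or cross, so late deaths dilute the difference, and the usual logrank test can miss a change of around 15% in mean lifespan.

Before looking at results, commit to the generalized Wilcoxon test, which weights early deaths more heavily. In R's survival package, run:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`

Report logrank (`rho = 0`) beside it. Logrank is better for proportional or late effects, but never just pick the smaller p-value.

For effect size, give the difference in Kaplan-Meier mean lifespan with its confidence interval, plus the ages at 75% mortality. A large logrank p-value cannot show that the difference is small.

Finally, plot daily mortality, −ln(1 − deaths/number at risk), averaged across trials, on a log scale. If an early gap recurs across trials and then closes, report reduced early mortality, which does not establish slower aging.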